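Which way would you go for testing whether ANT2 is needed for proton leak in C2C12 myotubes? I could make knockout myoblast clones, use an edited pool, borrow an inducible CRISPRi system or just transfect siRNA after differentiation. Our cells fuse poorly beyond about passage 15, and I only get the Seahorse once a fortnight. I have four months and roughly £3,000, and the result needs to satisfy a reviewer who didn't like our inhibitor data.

I would use siRNA after differentiation. It fits your budget and avoids disturbing fusion, whereas cloning would use up your passages and add clonal variation.

1. Spend the first month optimising two independent Slc25a5 siRNAs against a nontargeting control in early-passage cells. Start at 25 to 50 nM with RNAiMAX on differentiation day 2 or 3. Aim for at least 70% protein loss after 72 to 96 hours, using a validated isoform-specific antibody.
2. Check fusion and ANT1, which is abundant in myotubes and could mask an effect. Stocks can differ, so blot both isoforms in your untreated myotubes at the outset, beside positive controls, to confirm there is ANT2 to remove. Repeat after knockdown, since ANT1 could rise, fall or stay the same. Include ANT1 and double knockdowns.
3. Use one Seahorse slot to optimise density and drug doses, then four for independent differentiations, leaving spares. Differentiate in coated assay plates and seed a backup each time.
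4. Report leak as oligomycin-resistant respiration minus the rotenone/antimycin rate, normalised to protein. Measure TMRM in parallel, because leak depends on membrane potential.
5. Add your inhibitor to control and knockdown wells. A smaller effect after knockdown directly addresses the reviewer's concern about it.

Borrow the CRISPRi system now, and switch if knockdown remains poor at week four, including doxycycline-matched controls. An early-passage edited pool is the better fallback if the protein proves too long-lived, provided the cells still fuse.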